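Experimental tools reach their targets unevenly, and the cells they miss are easily written out of the explanation. In young mouse cortex, a small tracer injection meant to mark downward-projecting neurons leaves the earliest-born group unlabeled. Calling all unlabeled neurons forebrain-projecting can therefore reverse the apparent birth order. Coverage has to be established before absence means anything.

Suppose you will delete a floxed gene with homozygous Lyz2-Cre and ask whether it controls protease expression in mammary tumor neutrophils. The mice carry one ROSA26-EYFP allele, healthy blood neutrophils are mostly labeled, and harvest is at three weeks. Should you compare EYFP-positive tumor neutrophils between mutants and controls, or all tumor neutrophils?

Pooling presumes that the tool works throughout the population at this site. If it doesn't, untouched members keep functioning and hide the effect.

| Cortex | Tumor |
|---|---|
| Tracer injection | Cre activity |
| Neurons missed | Neutrophils possibly retaining the gene |
| Cohort classified by default | Gene dismissed as irrelevant |

The match is imperfect, because fluorescence and deletion are separate events, each needing verification.

Prefer the EYFP-positive comparison, matching Cre and reporter copy numbers, and limit your conclusion to those cells. Even with two Cre copies, mammary tumor labeling can be only about 20% in neutrophils and 50% in monocytes and macrophages. Why is unknown, and evidence from other labs is mixed, so measure yours. Gate on surface markers and score EYFP against a Cre-negative tumor-bearing control, including blood and lung. Alveolar macrophages should approach complete labeling. Finally, sort positive and negative tumor neutrophils and test genomic recombination separately at the reporter and at your gene.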